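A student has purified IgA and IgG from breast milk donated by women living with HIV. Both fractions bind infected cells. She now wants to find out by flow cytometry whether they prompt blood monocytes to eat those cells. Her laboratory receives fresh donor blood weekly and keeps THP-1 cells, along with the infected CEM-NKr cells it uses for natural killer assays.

**1. Which cells should she coat with the milk antibodies, and why?**

She should coat primary CD4+ T cells. A natural killer cell only has to touch its target, but a monocyte has to wrap around it. CEM-NKr cells exceed monocytes in size, which is probably why even well-infected cultures can give background readings at every dose. She could then wrongly conclude that milk antibodies do nothing. Primary T cells are small enough to be taken in. Success with antigen-coated beads would not validate the line.

**2. How does she get from blood to a number?**

She isolates CD4+ T cells by negative selection and activates them with phytohemagglutinin for 48 hours. She uses them three to four days after infection, when 10–40% p24-positive viable cells is enough.

Each well receives 30,000 targets and antibody for 30 minutes at 37°C. Control wells receive irrelevant IgA, irrelevant IgG or no antibody. She starts at 0.05–1 µg/mL and adjusts dose and timing in a pilot, since only part of milk antibody is HIV-specific.

Next she adds 90,000 dye-labeled primary monocytes. THP-1 cells are a risky substitute because they may lack the IgA receptor CD89. She waits three hours, as uptake may be invisible before two. She then washes, stains surface CD3, fixes, permeabilizes and stains p24. With the gate set on antibody-free wells, she calculates:

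Specific uptake = % p24-positive monocytes with milk antibody − % with matched irrelevant antibody.

**3. What must she check before believing the answer?**

Positive monocytes should be negative for surface CD3, which would reveal T cells stuck outside. Microscopy can separate whole ingested cells from virions or debris. Experience with target cells varies among laboratories, and size has not been isolated as the cause. If she wants to use the line, she should first run it beside primary targets with a known active antibody.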